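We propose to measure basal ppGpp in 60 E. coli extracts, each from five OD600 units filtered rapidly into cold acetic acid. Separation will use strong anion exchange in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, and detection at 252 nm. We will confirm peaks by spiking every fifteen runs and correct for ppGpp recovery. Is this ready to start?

Review: Too little material is the obvious objection to basal measurements, but five OD600 units is enough.

I also considered the repeated loading of one column, since lingering sample components can spoil one compound's peak early. In ion-pair C18 work, ppGpp can split within 30–50 injections, probably from divalent metal build-up. That calls for regular 50 mM EDTA washes at pH 8.0, and basal levels may still escape detection.

Those findings concern the reversed-phase separation, however. You have specified the anion-exchange method that works when C18 falls short, and your spiking already covers its shortening retention. There is no reason to import the C18 wash schedule. Run the anion-exchange measurements as written.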